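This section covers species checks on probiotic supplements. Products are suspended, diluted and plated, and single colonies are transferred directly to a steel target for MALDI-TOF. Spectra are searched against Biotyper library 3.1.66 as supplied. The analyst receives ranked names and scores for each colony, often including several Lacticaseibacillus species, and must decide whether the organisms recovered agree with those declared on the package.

1. Treat L. zeae at 1.700–1.999 as suspected L. rhamnosus. Despite its thirteen reference spectra, L. rhamnosus often misses its own entries. Calls of L. rhamnosus or L. paracasei are generally dependable.
2. Check the rankings, since a high-scoring tie between L. casei and L. zeae tentatively favors L. casei.
3. Respot weak isolates with 70% formic acid, because their spectra may improve.
4. Run L. rhamnosus PCR first, because it is likeliest to settle the question. Use primers that exclude its relatives, and verify this with an L. rhamnosus positive control and L. zeae, L. casei and L. paracasei negatives.
5. If amplifiable DNA is negative, try L. casei and L. paracasei assays, then housekeeping gene sequencing, since 16S barely separates L. casei from L. zeae.
6. Confirm independently and consult the label before renaming. This rule rests on limited evidence and may fail with other libraries, full extraction or raw milk.
7. Before reporting a species absent, test pooled growth and the product by PCR, because a few picks can miss it.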